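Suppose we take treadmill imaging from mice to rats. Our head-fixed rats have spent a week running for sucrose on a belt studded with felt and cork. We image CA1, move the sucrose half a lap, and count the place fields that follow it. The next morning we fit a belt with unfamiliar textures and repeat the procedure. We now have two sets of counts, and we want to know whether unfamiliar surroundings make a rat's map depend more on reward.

Notice that this belt is both unfamiliar and second, and your counts cannot separate those properties. In mice, a second environment with the same task can make most place cells follow the goal, even after it becomes familiar. So keep training on belt two until its lap count equals belt one's, then move the sucrose again. A return toward the original fraction supports novelty. A fraction that stays high points to history. The mouse evidence is thin, and labs disagree for unknown reasons, so find out what your rats actually do.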